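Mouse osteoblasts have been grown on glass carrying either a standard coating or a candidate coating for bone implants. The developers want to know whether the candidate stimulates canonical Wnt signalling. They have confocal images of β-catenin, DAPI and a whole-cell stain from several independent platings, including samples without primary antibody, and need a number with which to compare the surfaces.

Start with what makes a pixel bright. Let a be the cell's cytoplasmic β-catenin concentration, e its nuclear enrichment, and k the staining and detection efficiency. With backgrounds bN and bC, the compartment means are approximately:

N = k·a·e + bN

C = k·a + bC

Doubling a changes N exactly as doubling e does, so nuclear brightness cannot distinguish abundance from enrichment. That matters because abundance can rise without Wnt transcription, as it can in fibroblasts given TGFβ. Subtracting and dividing eliminates k and a:

**e = (N − bN) / (C − bC)**

Calculate this for each cell, taking N inside the DAPI mask, C from the rest of the cell, and backgrounds from the no-primary samples. Compare summaries paired by plating, and report both intensities. If the coatings affect spreading, also try a perinuclear ring.

Activation is supported when N and e increase together. It raises a as well, so gauge the expected shift with APC knockdown against control siRNA. The fibroblast findings vary across labs and may not transfer to osteoblasts, so verify with Axin2 expression in matched serum.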